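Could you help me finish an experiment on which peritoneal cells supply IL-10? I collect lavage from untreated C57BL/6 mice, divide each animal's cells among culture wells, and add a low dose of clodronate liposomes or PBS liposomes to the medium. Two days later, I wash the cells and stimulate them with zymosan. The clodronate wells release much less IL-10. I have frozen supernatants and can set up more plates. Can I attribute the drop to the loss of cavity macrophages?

Yes, provided the ordinary culture controls hold. Attribution becomes difficult when these liposomes are injected into a living mouse, because even small doses drain into the blood and kill Kupffer cells, and omental macrophages may be lost too. You added them to cells already removed from untreated animals. No other organ contributes to your supernatants, so the usual paired comparison is appropriate.

1. Plate equal cell numbers from each donor with medium alone, PBS liposomes or clodronate liposomes, matching the amount of lipid. Include stimulated and unstimulated wells for each condition. This separates the effect of clodronate from that of ingesting liposomes.

2. Confirm depletion in parallel wells at the time of stimulation. Recover both floating and attached cells, then count live F4/80-high, CD11b-positive cells with counting beads. Macrophages cling to plastic, so incomplete harvesting can resemble killing.

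3. Count live B cells in the same samples. Peritoneal B cells can also make IL-10, and their survival helps exclude general toxicity. If they are dying, reduce the liposome concentration.

4. Wash every well identically, spinning down and returning the floating cells. Then add the same amount of zymosan for the same length of time.

5. Measure IL-10 within the range of your standard curve, keeping all samples from one donor on the same assay plate. Report output per well, since every well started with the same population.

6. Average replicate wells and compare clodronate with PBS liposomes within each donor. Report the paired difference and its confidence interval, using the number of mice as your sample size.

If macrophages disappear while the other cells stay healthy, conclude that the lost IL-10 response depended on cavity macrophages. They might secrete it themselves or prompt their neighbors to do so, and intracellular cytokine staining can help distinguish those possibilities.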